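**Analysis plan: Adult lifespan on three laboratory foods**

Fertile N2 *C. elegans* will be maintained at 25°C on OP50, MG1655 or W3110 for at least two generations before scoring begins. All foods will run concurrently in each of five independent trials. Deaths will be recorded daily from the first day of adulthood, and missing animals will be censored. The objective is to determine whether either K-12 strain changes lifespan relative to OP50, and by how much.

Diet effects under these conditions fall mainly before about adult day 10, after which survival curves tend to converge or cross. Logrank weights all death times equally and can consequently overlook a mean difference approaching two days.

The primary analysis will therefore be the generalized Wilcoxon test, Z = Σw(O−E)/√(Σw²V). At each death time, O−E is one group's observed minus expected deaths, V is its variance, and w is pooled survival. We will use `survdiff` with `rho = 1` and trial strata, applying Holm correction to the two comparisons with OP50. Logrank results will always accompany these and will remain secondary regardless of outcome.

We will report Kaplan-Meier mean differences with 95% confidence intervals, together with ages at 75% mortality. Neither a logrank p-value nor a single hazard ratio will be used to bound the lifespan effect.

Because evidence for this timing comes from one laboratory, we will verify it by plotting trial-averaged daily mortality, −ln(1 − deaths/number at risk), on a logarithmic axis. A reproducible early benefit will be described as reduced early mortality.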